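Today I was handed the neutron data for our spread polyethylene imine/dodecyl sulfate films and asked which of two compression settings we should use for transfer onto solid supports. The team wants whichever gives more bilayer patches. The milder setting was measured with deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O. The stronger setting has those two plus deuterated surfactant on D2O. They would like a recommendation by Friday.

That extra curve could skew my ranking. Deuterated surfactant on D2O can show no patches even when the other contrasts agree on some 40%, so one shared coverage might penalise the stronger setting.

For each setting, I'll simulate from zero coverage upward, then fit with common thicknesses and a common monolayer, bound polymer included. Each contrast gets its own fractions of bilayer and underlying polymer, and both may vanish. I'll retie them unless the fit clearly improves.

Then I'll rank the settings within matching isotopic compositions, reading any zero as "none resolved" and requesting repeat films.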